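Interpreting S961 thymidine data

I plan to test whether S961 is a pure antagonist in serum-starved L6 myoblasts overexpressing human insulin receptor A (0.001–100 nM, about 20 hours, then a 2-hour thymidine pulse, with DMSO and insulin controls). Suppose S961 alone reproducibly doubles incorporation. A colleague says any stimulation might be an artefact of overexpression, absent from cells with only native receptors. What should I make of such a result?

I start from what a pure antagonist should do in serum-starved cells. With little insulin to displace, it should leave incorporation unchanged, or lower it if there is some autocrine drive. A reproducible doubling over vehicle needs another explanation.

Could overexpression be that explanation? Extra receptors can amplify a weak stimulus, so a ligand with low efficacy may look much more impressive in these cells. But amplification needs something to amplify, and occupying more receptors with a completely inactive ligand should still produce no signal. For the effect to be wholly artificial, crowding would have to permit a different kind of activation, such as S961 bridging neighbouring receptors. I can't exclude that, but insulin receptors are already covalent dimers at any density, and a peptide that engages two binding sites could plausibly activate one weakly. A long incubation would then let a small, sustained signal accumulate into S-phase entry. I think my colleague is probably right that receptor number affects the size of the response, but that doesn't establish its absence at native levels.

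I also wonder whether thymidine uptake could rise without more DNA synthesis. That would require roughly a doubling of precursor labelling, which seems less likely than a modest mitogenic response in starved cells rich in a growth-promoting receptor. Even then, S961 would be doing something a silent ligand shouldn't.

I would read the result as partial agonism for this endpoint, assuming insulin gives a larger maximum, which is entirely compatible with S961 blocking insulin. I would expect some activity to persist in sufficiently insulin-sensitive native cells, probably smaller, although only a test can establish that. I'd repeat the full dose range in a responsive line such as MCF-7, using insulin receptor knockdown to confirm the target. A negative result in parental L6 myoblasts alone would say little, because they have few insulin receptors.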